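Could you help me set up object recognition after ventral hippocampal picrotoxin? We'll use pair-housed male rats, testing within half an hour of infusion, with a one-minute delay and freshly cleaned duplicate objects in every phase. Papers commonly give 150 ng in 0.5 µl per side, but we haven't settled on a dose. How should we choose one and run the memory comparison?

People usually ask about scent marks first, but your clean duplicates deal with those. I'm more concerned about taking a dose from print when the readout requires an animal to behave normally. Mild adverse effects can go unreported, yet still keep a subject from taking in what it is meant to remember. Your rats could then score poorly on objects they barely examined, and you would call it forgetting.

The nominally subconvulsive 150 ng can reduce sample exploration and bring on seizure signs in most rats, even unstressed ones. Experience varies among laboratories, so find out in your own colony. Pilot a range extending below 100 ng, since that dose can do the same. Watch continuously for wet dog shakes, facial twitches and convulsions, and choose a dose with no signs and saline-like sampling.

Keep scoring both during the experiment, and compare discrimination indices directly between treatments. Add counterbalanced muscimol at 250 ng to test whether the ventral region is required. Your short delay can't settle hippocampal involvement, given that dorsal inactivation can impair recognition after just a minute.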